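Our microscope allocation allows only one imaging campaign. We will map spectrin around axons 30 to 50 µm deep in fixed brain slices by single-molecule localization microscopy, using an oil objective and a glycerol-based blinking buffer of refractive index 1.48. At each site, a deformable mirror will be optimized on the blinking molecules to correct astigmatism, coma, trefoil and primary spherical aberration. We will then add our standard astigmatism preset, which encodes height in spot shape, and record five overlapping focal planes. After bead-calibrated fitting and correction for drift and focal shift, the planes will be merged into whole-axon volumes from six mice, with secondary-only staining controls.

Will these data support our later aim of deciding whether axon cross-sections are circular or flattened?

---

Shape depends on comparing width with height, so I care most about anything that distorts the axial scale. Focal shift does this, but the ratio of 1.48 to the oil's 1.518 is about 0.975, so the effect is modest and is already being corrected. Drift could shear the merged volume, but it too is corrected, and overlapping planes share structures for registration. Neither worries me much.

The remaining index mismatch needs a closer look, because it accumulates with depth. A difference of 0.038 over 40 µm adds about 1.5 µm of path difference on axis. Assuming a numerical aperture of 1.4, that rises to roughly 4 µm at the pupil edge. Refocusing and primary spherical correction remove most of this variation, but the curve steepens sharply near the edge, leaving higher-order spherical aberration that none of the listed modes corrects. I estimate a residual of several tens of nanometres, enough to change spot shape.

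Would that matter if the molecules still look sharp? Height is read from how ellipticity changes through focus. With residual spherical aberration, different pupil zones focus at different heights, which can weaken the response to a fixed astigmatism preset. If the calibration beads sit on the coverslip, their curve would then assign wrong heights while lateral widths stay nearly right. A 20 percent compression would turn a round 1 µm axon into a 1.0 by 0.8 µm ellipse. Merging planes would limit the overall error but could leave distortions within each one, and six mice would all share the bias. Secondary-only controls cannot reveal it.

I think there is a substantial risk that the data as planned will show spectrin periodicity well yet leave circular versus flattened unresolved, though I am unsure how large the distortion will be. Before the campaign, I would add secondary spherical correction, then tune and calibrate the astigmatism using stage-stepped beads embedded 30 to 50 µm deep in equivalent tissue and buffer.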